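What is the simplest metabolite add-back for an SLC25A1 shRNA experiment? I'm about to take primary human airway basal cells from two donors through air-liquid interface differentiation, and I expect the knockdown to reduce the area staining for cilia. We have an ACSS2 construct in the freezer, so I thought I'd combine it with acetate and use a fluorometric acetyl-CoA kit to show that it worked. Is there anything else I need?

You need a different construct. Express SLC13A5, the cell-surface citrate transporter that basal cells nearly lack, and put citrate in the medium. Check that cellular citrate increases, then quantify ciliated area and FOXJ1 mRNA around week three. You should get some of the ciliation back, whereas SLC13A5 without citrate won't help.

Your freezer option makes these knockdown cells ciliate even less. ACSS2 still boosts their total acetyl-CoA at the basal stage, so the kit could look encouraging while differentiation heads the wrong way. Go with the transporter and citrate, and let the cilia decide.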